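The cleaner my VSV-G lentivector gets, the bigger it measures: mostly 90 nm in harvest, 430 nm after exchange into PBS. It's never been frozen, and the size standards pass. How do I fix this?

The vector is most likely aggregating as you remove the serum protein that disperses it. VSV-G particles can stick to each other even in neutral, calcium-free PBS, so gentler handling alone may not help. The harvest's 90 nm partly reflects serum particles and vesicles, but single virions should measure only about 100 to 150 nm.

- Add serum back first, as the clumping is often reversible. Try up to 10% at several vector dilutions, since serum per virion is what counts. Stay below pH 7.4, above which serum and calcium can form aggregates. Serum's own scattering also lowers the apparent size, so confirm that a test portion's p24 now passes a 0.2 µm filter.
- If you must avoid serum, try 20 mM HEPES or Tris at pH 7.2, 100 to 150 mM NaCl and 5% sucrose, plus 0.1 to 0.5% albumin or 0.01% poloxamer 188, during exchange and measurement. These may not replace serum.
- Concentrate more gently. Stop at about 10 to 20-fold initially, mix between short spins, and never let the membrane dry. If pelleting, use a 20% sucrose cushion and resuspend slowly in the cold.
- Remove DNA, which can bridge particles. Treat the harvest with Benzonase at 25 to 50 U/mL with 2 mM magnesium for 30 to 60 minutes at 37 °C.

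To tell these apart, split one harvest between PBS, PBS with serum and the new buffer, then measure size and functional titer after each step, with matched blanks. If all still clump, try lower concentration, nuclease or a size-exclusion column.

Titer the current prep, as clustered vector may work fine. Filtering could discard much of it, so try spinning a sample at 2,000 × g for 5 minutes, and use the supernatant only if size drops and titer holds.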